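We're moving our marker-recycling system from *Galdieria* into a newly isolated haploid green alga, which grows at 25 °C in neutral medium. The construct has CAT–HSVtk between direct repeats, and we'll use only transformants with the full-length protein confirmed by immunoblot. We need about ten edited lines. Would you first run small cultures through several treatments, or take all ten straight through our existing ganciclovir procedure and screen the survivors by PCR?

Poor transgene expression is the usual anxiety in a new alga, but your immunoblots will screen out the silent lines.

That leaves the assumption that a compound which kills one marked organism will kill another. Making the enzyme isn't always enough. If the compound only slows the new host, cells that keep the marker go on dividing, and whatever you sample consists mostly of them.

This happens over a much shorter evolutionary distance than yours. Ganciclovir works in *Galdieria*, but its relative *Cyanidiococcus* is only slightly inhibited while expressing CAT–HSVtk. The cause is unknown, so I can only suspect trouble in your isolate. If it does occur, you could screen all ten lines and wrongly decide that the alga can't excise the cassette.

Run the small cultures first, and include 5-fluoro-2′-deoxyuridine (5-FdU) as well as ganciclovir. In *Cyanidiococcus*, 5-FdU at 10 µg/mL kills most marked cells in seven days, leaves wild type alive and gives marker-free growth at about three weeks. Treat those figures as a starting point, since your wild type may itself be sensitive.

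Test one transformant and wild type without chloramphenicol, using no drug and twofold series of each compound, with 5-FdU spanning 2.5 to 40 µg/mL. Look at about a week for a dose that kills the transformant and spares wild type. If both compounds merely slow growth, try another HSVtk substrate, and commit the ten lines only once you have that separation.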